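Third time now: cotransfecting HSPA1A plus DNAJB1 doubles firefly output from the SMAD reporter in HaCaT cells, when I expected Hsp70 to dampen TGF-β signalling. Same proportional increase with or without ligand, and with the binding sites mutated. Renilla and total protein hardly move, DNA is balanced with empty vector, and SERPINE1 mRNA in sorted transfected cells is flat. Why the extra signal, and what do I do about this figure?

Your chaperones are most likely acting on firefly luciferase itself. It is a classic Hsp70/Hsp40 client, so extra HSPA1A and DNAJB1 can increase the amount of folded, active enzyme without Renilla following. An increase that needs neither ligand nor SMAD sites, with flat SERPINE1, gives you no evidence of altered TGF-β signalling.

One more experiment should separate the two plausible causes:

1. For better folding or stability, cotransfect the chaperones with a constitutive reporter encoding the same firefly variant. I'd expect a similar doubling. Include DNAJB1 H32Q, which cannot stimulate Hsp70 and should weaken the effect. Blotting total and soluble firefly will show whether you have more protein or more light per molecule.
2. For the less likely possibility of increased transcription from the minimal promoter or backbone, measure firefly mRNA from the SMAD reporter. Use DNase and no-RT controls, because plasmid carries over. Flat mRNA points to the protein, whereas a doubling would justify changing the backbone.

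I wouldn't present the current figure as pathway activation. Plot fold induction by TGF-β within each condition, with all three experiments shown, and put the Renilla-normalised values and mutant reporter alongside so that the doubling is visible. Lead with SERPINE1. The text could read: "HSPA1A and DNAJB1 increased firefly activity approximately twofold independently of ligand and SMAD binding sites, without altering fold induction or SERPINE1 expression."

Before concluding that Hsp70 doesn't dampen signalling here, confirm that both proteins are overexpressed and try a lower ligand dose, since saturation can hide modest inhibition. Use 0.1, 0.5 and 2 ng/ml TGF-β1, measuring phospho-SMAD2 at one hour and SMAD7 and SERPINE1 mRNA at two to six hours in transfected cells. If those are flat too, report the negative result and move the luciferase to the supplement.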